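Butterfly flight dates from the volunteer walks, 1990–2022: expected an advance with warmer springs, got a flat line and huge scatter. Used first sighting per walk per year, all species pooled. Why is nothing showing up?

Pooling the species is the likeliest problem. The first butterfly on a walk is simply whichever early species turns up, often one that overwinters as an adult and flies on any mild day. That date says little about emergence, and shifts in all the later species are invisible. Analyse each species separately, starting with a few common, single-brooded spring fliers, such as orange-tip if you have it.

Next, the survey start may be hiding the change. If walks begin on a fixed date, such as 1 April, and butterflies are already flying, the first sighting cannot get earlier. The quickest check is to plot first sighting against first visit date for each walk and year. If most points sit on the one-to-one line, you are measuring when volunteers went out. Leave out species whose flight is routinely well under way by then.

First sightings are also noisy, arriving later when a species is scarce or visits are missed. Use the count-weighted mean flight date instead, keeping broods separate. As a starting filter, require about ten individuals per species, site and year, with no gap longer than two weeks during the flight period.

Finally, turnover in routes can mask an advance if cooler northern or upland sites joined later. Include a site effect, and check the result using only walks with ten or more years of data.

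I would fit mean flight date against year for each species, with random effects for site and year, then repeat with temperature anomalies for the two or three months before flight. Expect a few days' advance per degree. Check the local temperature trend too, because butterflies can track warm springs closely yet show little trend over 33 variable years. If the counts are too sparse, combine sites by region and fit seasonal flight curves, for example with the R package rbms.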